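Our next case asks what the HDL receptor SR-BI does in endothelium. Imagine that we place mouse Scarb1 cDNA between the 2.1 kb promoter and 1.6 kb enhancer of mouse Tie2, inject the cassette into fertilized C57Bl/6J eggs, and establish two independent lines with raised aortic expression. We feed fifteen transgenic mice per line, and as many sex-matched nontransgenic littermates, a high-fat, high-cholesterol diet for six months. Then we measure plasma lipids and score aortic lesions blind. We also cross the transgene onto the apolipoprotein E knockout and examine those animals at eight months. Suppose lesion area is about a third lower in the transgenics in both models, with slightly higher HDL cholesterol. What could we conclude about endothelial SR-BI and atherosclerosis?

The Tie2 promoter and enhancer were characterised as endothelial drivers largely in embryos and healthy vessels. A plaque is also full of macrophages, where SR-BI can itself be protective, so it is worth asking whether the cassette stays selective there. Tie2-Cre does label most blood cells, but that is because brief expression in their precursors leaves a permanent genetic mark. Your cDNA needs continuing promoter activity, which in adults is mainly endothelial, with some in stem cells and a minority of monocytes and macrophages. To explain a third less lesion area, that minority would need a substantial, consequential rise over its native SR-BI. This is possible but unlikely. Measuring transgene RNA in sorted macrophages and endothelium would check it, with marrow transplantation warranted if macrophage expression is appreciable.

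Pronuclear injection also relies on the insertion being harmless. Two independent lines showing the same protection against their own littermates make an insertion effect very unlikely. Likewise, diet-fed C57Bl/6J mice develop only small fatty streaks, which might not represent established disease, but agreement in eight-month-old apoE knockouts extends the result to more advanced plaques.

I would conclude that raising SR-BI expression in endothelium reduces atherosclerosis by about a third in these two mouse models, and that the protection does not require apoE. The slightly higher HDL cholesterol may be part of how the transgene works, so the data do not separate a local action in the artery wall from an effect on lipoprotein handling by endothelium elsewhere, including the liver. Nor do they establish what native endothelial SR-BI does at its normal level, since the receptor can transport LDL as well as HDL and overexpression need not mirror deletion. That question would need an endothelial knockout.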